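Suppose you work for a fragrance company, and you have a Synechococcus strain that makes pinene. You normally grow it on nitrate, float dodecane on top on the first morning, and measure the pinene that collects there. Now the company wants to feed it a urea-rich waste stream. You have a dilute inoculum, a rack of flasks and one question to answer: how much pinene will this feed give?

Before you reach for the dodecane, ask where you learned that it was safe. You learned it on nitrate, and tolerance need not survive a change of medium. In Cyanothece PCC 7425, thin cultures on urea are set back by an overlay they would tolerate on nitrate. Letting them grow for three days first softens the blow. You probably sacrifice very little vapor, and you have more cells producing afterward.

Does your Synechococcus behave that way? The evidence is too narrow to say, so find out. Give three flasks solvent at once, give three solvent at 72 hours, and leave three without. Do the same on nitrate at equal nitrogen, counting two nitrates per urea.

Now divide growth with solvent by growth without it for each feed. That keeps you from blaming the waste stream for what the dodecane did. If even the delayed flasks lag, go later or start denser. If the immediate flasks grow normally, you have no demonstrated reason to wait. Pick your winner by total pinene per liter of culture.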